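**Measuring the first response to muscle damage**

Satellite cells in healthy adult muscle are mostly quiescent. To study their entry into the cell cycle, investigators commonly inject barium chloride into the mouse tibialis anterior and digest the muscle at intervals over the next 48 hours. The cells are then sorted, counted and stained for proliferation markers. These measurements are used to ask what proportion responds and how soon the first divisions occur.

The injection volume should be chosen to suit the time of collection. For the first two days, use 10 µL of 1.2% barium chloride, placed along the muscle with a microsyringe under anaesthesia and analgesia. This already removes about half the satellite cells. Flooding the muscle with 50 µL improves coverage but causes much heavier loss and later division, distorting the response being measured. Because these differences subsequently fade, 50 µL remains suitable for late regeneration endpoints.

Begin with a small trial at 18 and 48 hours that includes uninjured animals. The surviving fraction is estimated as yield per injured muscle divided by yield per uninjured muscle. The number of muscles to pool is the required cell number divided by a yield from the low end of that trial.

Confirm depletion with Pax7 histology, and search several levels for intact patches, which call for more accurate needle placement. Always accompany percentages with cell counts. These local checks matter because the evidence is narrow and the best volume has not been determined.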